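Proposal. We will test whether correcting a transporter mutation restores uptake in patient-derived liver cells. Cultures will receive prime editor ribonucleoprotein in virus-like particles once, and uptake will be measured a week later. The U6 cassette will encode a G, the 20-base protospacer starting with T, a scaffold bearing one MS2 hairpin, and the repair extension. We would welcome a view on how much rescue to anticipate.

Review. The whole outcome rests on a single exposure to a reagent that soon disappears. Under those conditions, habits that are harmless during prolonged expression can become costly, because a shortfall in the least plentiful ingredient is never made good.

In these particles that ingredient tends to be the guide, and the habit is placing G ahead of a complete spacer. The protruding base probably interferes with loading onto the editor, and may delay target opening. I would therefore anticipate fewer corrected cells, and weaker rescue, than the method could deliver. Readers might take a marginal rise in uptake to mean that the mutation explains little of the defect.

No firm figure is possible for an untested site, but that single base can lower editing by a factor of three to five. Please specify a 20-nucleotide spacer. A native T is an acceptable starting design, and G followed by positions 2–20 is the alternative, with neither certain to win. Add a pilot comparing both with the present guide at matched, nonsaturating doses, sequenced after about three days, and confirm that cloning has not restored the extra G to either short version.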